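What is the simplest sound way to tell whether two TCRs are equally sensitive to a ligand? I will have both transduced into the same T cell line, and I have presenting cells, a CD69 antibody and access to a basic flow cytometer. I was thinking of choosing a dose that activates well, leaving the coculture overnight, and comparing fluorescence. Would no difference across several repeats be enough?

No, because repeats would reproduce the same blind spot. Transduced receptors with about a tenfold difference in early sensitivity can give indistinguishable CD69 after one overnight dose. This is established for an MR1-reactive pair, and for other receptors you should assume that a late match leaves the question open.

The default is to read CD69 at about 4 hours over a ligand dilution series. Check that both receptors reach the surface, include cells without a receptor, and exclude presenting cells when gating. Run plate-bound anti-CD3 for the same length of time. It bypasses ligand recognition, so similar responses rule out a general signalling defect.

As your system is new, make the plate in duplicate and read the second at 20 hours. Work at a time and at subsaturating doses where the curves separate. If they separate at neither time, try an earlier sample or CD3ζ phosphorylation before calling them equal. Start with the 4-hour plate, and compare the doses that give the same CD69 mean fluorescence intensity.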